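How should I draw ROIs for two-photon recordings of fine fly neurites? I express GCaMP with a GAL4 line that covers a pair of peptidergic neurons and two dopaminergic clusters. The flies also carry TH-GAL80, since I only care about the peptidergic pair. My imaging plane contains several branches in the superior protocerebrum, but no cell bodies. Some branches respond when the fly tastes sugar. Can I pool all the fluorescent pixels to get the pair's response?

Don't pool them yet, because some of those pixels may be dopaminergic. A cell can make TH without making enough GAL80 from the transgene to shut down GAL4, and an entire cluster can stay fluorescent. Its sugar response would then be reported as your pair's.

Take a structural stack after each recording. Then fix the brain and stain for TH and for GFP, which detects GCaMP. Identify every labeled soma by position and staining. Both dopaminergic clusters remain possible sources until you have seen that they lack GCaMP.

If either is labeled, follow its known projections into your imaging plane and mark those branches first. Draw provisional target ROIs on what remains. Omit places where the fibers run together. If the dopaminergic arbors are unknown or look like the target's, elimination cannot tell you who owns a branch.

Finally, check the chosen branches and their responses with a separate, more restricted driver whose expression you have also inspected. Should the staining reveal only your pair, all the labeled branches are theirs and you can skip the sorting.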